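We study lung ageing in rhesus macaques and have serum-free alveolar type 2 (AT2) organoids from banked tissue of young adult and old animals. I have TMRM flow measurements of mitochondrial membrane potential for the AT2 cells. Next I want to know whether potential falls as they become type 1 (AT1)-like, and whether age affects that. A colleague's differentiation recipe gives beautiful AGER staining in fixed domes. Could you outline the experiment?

A quick comparison could mistake damaged mitochondria for a feature of AT1 identity. Common recipes remove Wnt activators and growth factors while inhibiting LATS. Adult human organoids treated that way can stain beautifully yet become compact, vacuolated and difficult to dissociate unharmed, and injury lowers TMRM signal too.

The key change is to give the LATS inhibitor in complete expansion medium, where human cells still become strongly AGER-positive and the organoids keep growing. Treat its transfer to macaque as untested. Even in human cultures, the advantage is judged from morphology, growth and handling, without a measured viability gain, and applies to medium with heregulin-1 instead of EGF.

1. Expand for roughly ten days.
2. Add the inhibitor while retaining CHIR99021, all growth factors and your routine inhibitors. TRULI at 10 µM is a borrowed starting dose.
3. Refresh every two or three days for one week. The organoids may darken, become denser and stick to the plate.
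4. Disrupt the domes in TrypLE, about 1 mL per well of a six-well plate, at 37°C. Pipette and look every four minutes until single cells predominate. This can take thirty minutes, although untreated cultures need only two to four.
5. Add 10 mL of cold wash medium, centrifuge for five minutes at 400 × g, and wash out any leftover matrix.
6. Rewarm the cells before loading TMRM. Distinguish AT1-like cells from the remaining AT2 cells with an AGER antibody validated for live macaque cells.
7. Confirm that an uncoupler clearly reduces the signal.

Rehearse on extra domes from both age groups, selecting the dose and digestion time that recover the most live AGER-positive singlets per dome. Stain undigested organoids for AGER and SFTPC to reveal whether digestion loses cells or epitopes.

Interpret the result as describing mainly transitional cells. If you later need flattened cells, try air–liquid interface culture on collagen I or invasin.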